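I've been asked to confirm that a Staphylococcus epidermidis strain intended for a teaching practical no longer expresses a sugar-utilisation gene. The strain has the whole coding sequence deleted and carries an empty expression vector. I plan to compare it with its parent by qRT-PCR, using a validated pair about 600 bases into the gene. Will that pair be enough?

An amplicon reports only on the stretch between its primers. That matters when an antisense covers a gene's start, where signal can vanish locally yet persist downstream, a lab-dependent result worth checking at both positions.

My strain makes no antisense, and its entire coding sequence is missing, so any specific internal pair will do. I'll run DNase-treated RNA from both strains with a reference gene and controls lacking template or reverse transcriptase. If the parent amplifies and the mutant gives only background with a normal reference, I'll sign it off using this pair.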